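When you drive neurons with channelrhodopsin from a Cre-dependent allele such as Ai32, especially soon after tamoxifen induction, labelled cells may not fire. In Nos1-CreER;Ai32 dorsal horn neurons in unsliced cord from young mice, 5 ms pulses at 1.3 mW/mm² give only small depolarizations without spikes one week after tamoxifen. Photocurrents are much larger at three weeks. Assuming that labelled cells fire can therefore make you miss real connections.

The delay probably reflects opsin accumulating for weeks after recombination, although the animal's age may contribute.

Even with constitutive Ai32 expression, spike reliability varies. In unsliced cord at 1.3 mW/mm², Nts-Cre interneurons follow 0.1 Hz pulses but often fail at 2 Hz, and Bhlhe22-Cre interneurons are less reliable still. In spinal slices with 16 mW light, excitatory and inhibitory calretinin interneurons reliably follow 10 Hz, as do parvalbumin interneurons, which fire on nearly every pulse. Cell type, illumination and preparation all differ, and the cause is unknown. Settling it takes side-by-side recordings, so treat neither outcome as the rule.

1. Allow about three weeks after tamoxifen, for example by inducing at postnatal day 14 and recording at five weeks. Currents can still be smaller than in constitutive lines, which also differ in driver gene and cell population.

2. In each population, using your mapping preparation and light, measure spike success with ten 5 ms pulses at each of 0.1, 2 and 10 Hz. Then measure photocurrent at −70 mV with a 500 ms light step.

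3. If currents are tiny and spikes absent, retest later or try more light. If currents are large but spiking is poor, waiting may not help. If only the higher rates fail, avoid them.

4. Map first with ten 5 ms pulses at 0.1 Hz, looking for short, invariant latencies. Confirm apparently monosynaptic connections with tetrodotoxin plus 4-aminopyridine.

Don't assume that the three-week timing carries over to other drivers, adult induction, brighter light or viral expression. Check first in very young mice with constitutive drivers too.

The usual brief pulses and 2–10 Hz trains are fine for cells already shown to follow them under your conditions. A clear opsin-dependent synaptic response soon after tamoxifen also still shows functional input. What weak drive undermines is your reading of absent responses and connection strength.

So wait about three weeks after induction, map at 0.1 Hz first, and interpret a missing response only after confirming that the presynaptic cells fire.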